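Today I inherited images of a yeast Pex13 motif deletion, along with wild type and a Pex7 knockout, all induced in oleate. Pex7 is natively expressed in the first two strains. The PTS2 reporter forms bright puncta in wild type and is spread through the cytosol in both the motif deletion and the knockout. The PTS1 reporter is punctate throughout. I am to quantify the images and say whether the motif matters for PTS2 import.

The standard analysis compares cargo localization at native expression, and its weakness is that surplus Pex7 can make a faulty mutant look healthy. That matters when mutant and wild type look alike and someone wants to call the motif dispensable. In that case I would lower Pex7 to a level that wild type tolerates and compare again.

Here, though, the deletion already leaves the PTS2 reporter in the cytosol. The defect is in plain view, so building depletion strains is unnecessary for this question.

I'll go ahead with the images I have. I'll outline peroxisomes using the PTS1 channel, subtract background, and divide peroxisomal by cytosolic intensity for each reporter in each cell. Then I'll summarize by culture and compare the deletion with wild type, using the knockout as the reference for absent PTS2 import. The PTS1 ratios will tell me whether import in general is intact.

If the numbers agree with the pictures, I'll report that the motif is required for normal PTS2 import at native Pex7 levels. I won't specify entry or recycling, because these images cannot separate them.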